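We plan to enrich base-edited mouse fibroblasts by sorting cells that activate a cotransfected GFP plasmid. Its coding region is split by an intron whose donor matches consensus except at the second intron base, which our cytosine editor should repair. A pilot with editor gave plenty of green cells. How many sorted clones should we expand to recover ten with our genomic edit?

You need about 10/p clones, where p is the edited fraction among green cells. Enrichment raises p only if fluorescence depends on editing. With consensus flanks, one donor substitution leaves many cells green unaided, so p may barely exceed its value among all transfected cells.

Change both donor bases, letting the editor repair one. Confirm without editor that this construct is dark and its cloned edited product glows, since evidence across introns is thin. Then sort, estimate p by sequencing the genomic target in the sorted pool, and calculate 10/p.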